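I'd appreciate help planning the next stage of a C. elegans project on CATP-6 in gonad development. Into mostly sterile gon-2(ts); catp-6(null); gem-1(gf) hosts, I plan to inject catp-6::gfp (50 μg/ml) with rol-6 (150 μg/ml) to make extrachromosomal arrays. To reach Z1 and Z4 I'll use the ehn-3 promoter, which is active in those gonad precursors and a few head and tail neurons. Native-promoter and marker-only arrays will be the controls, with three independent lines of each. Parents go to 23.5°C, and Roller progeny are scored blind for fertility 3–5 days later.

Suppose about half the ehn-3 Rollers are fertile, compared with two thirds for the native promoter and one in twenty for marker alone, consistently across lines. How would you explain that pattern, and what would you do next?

In this background, gem-1(gf) needs CATP-6 to suppress the gon-2 defect, so restoring CATP-6 where it acts should restore gonad development. Marker alone sets the baseline at 5%, and the ehn-3 construct recovers roughly three quarters of the improvement given by the native promoter. Agreement across independent lines, scored blind, makes a quirk of one array unlikely.

Could the head and tail neurons be responsible? They would have to send a CATP-6-dependent signal that makes the gonad precursors divide, and be among the few neurons this promoter happens to label. Yet the gon-2 defect is a failure of division in Z1 and Z4, the construct is expressed in those very cells, and CATP-6 is a membrane transport ATPase working with a channel and a transporter. Local action explains the result directly, and nothing here points to a neuronal relay, so that expression doesn't change my reading.

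Incomplete rescue is also expected. Extrachromosomal arrays are lost during cell division, and rolling reports the array in the hypodermis, so some Rollers will lack it in Z1 and Z4. The gap between one half and two thirds could easily reflect promoter strength or timing, and needn't imply a second site of action.

I would explain the pattern as CATP-6 acting within Z1 and Z4, where its expression is sufficient to restore much of the suppression by gem-1(gf). Next, score GFP in those cells in individual L1 Rollers, recover the animals and follow them to adulthood. Fertility should track with precursor expression, while animals lacking it should be near baseline. Then move to mechanism by asking whether CATP-6 colocalizes with GEM-1, whether its loss changes GEM-1 abundance or localization, and whether a version mutated at the catalytic aspartate still rescues from the ehn-3 promoter.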